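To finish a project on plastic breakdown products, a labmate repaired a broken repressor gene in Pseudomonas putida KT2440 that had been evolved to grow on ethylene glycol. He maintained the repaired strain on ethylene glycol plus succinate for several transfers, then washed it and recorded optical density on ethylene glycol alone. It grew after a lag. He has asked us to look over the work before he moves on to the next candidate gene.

He should keep this gene on his list. Many different mutations can break a repressor, and his maintenance medium offered extra food to any cell that acquired one. Each transfer gave those cells more time to spread, so the inoculum may have already contained many that had undone his repair.

He should return to verified colonies and raise them without ethylene glycol, from the recovery plate onward, with minimal passaging. Succinate alone and glucose alone are sensible candidates. Neither is guaranteed, so he should try both and choose the one with the least escape, provided both strains grow and the evolved parent still performs afterward.

The repeat needs about eight independent precultures, three carbon-free washes, and inoculation at OD600 0.01, alongside the parent and succinate-supplemented viability controls. He should inspect individual curves for five days or longer. Viable revertants that stay flat while the parent grows support necessity. Scattered lags suggest suppressors. Any growing culture needs its entire repressor gene sequenced, followed by retesting and genome sequencing if that gene is intact.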